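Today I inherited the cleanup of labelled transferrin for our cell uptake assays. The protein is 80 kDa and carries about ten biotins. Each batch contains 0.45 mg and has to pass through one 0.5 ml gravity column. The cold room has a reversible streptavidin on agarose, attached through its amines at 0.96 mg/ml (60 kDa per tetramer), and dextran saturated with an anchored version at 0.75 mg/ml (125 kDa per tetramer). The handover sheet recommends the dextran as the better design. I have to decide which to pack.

My instinct is to agree, since random coupling spoils some pockets. But that only tells me how well each molecule works, and I also need to know how many molecules fit into half a millilitre.

Dividing loading by assembled mass gives me 16 nmol/ml on agarose and 6 on dextran. The anchor probably takes up bead surface, and those beads are already full.

I will allow two accessible pockets per tetramer, working at 50% after amine coupling and 75% when oriented. That means 1.0 and 1.5 transferrins per tetramer. Multiplying by density gives 16 against 9 nmol of target per ml, so the less efficient resin should hold nearly twice as much.

At 80 kDa, my bed would saturate at 0.64 mg on agarose or 0.36 mg on dextran. Staying at 80% leaves 0.51 or 0.29 mg. Only the agarose takes a whole batch.

My percentages are starting guesses, so I will overload a column for 30 minutes, calculate input minus flow-through and washes, and assay the eluate to see what comes back.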